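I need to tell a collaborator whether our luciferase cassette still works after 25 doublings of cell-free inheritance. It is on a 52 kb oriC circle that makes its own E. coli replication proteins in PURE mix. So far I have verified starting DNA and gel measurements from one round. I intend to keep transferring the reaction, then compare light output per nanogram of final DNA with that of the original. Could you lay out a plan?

Your comparison depends on reaching the endpoint with full-length circles. During unprotected transfers, smaller derivatives can multiply, so low light per nanogram could reflect a changed DNA mixture even if the cassette on intact circles works perfectly. These derivatives probably originate through breaking and rejoining, and suppressing their formation can keep a short bulk series intact without emulsions.

1. Make 8% (w/v) dextran 200,000 part of every reaction and every outer buffer. This matters most. Begin with your verified DNA, as rescue of an already mixed population is unproven.

2. Check expression on the complete circle by supplementing purified proteins in groups, then individually. Primase and single-stranded DNA-binding protein are likely shortages, which translation-enhancing tags or codon optimization can relieve.

3. Use inward-facing ter sites flanking oriC, together with Tus, RecG, RecJ and exonucleases I, III and V. These curb aberrant replication but won't prevent small circles by themselves.

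4. Shake 10 µl containing 50 pM template for nine hours at 37°C, across a 6–8 kDa membrane from 150 µl of buffer. Carry a control lacking dextran through three or more rounds.

5. Dilute an aliquot fivefold into replication buffer with RNase A and supercoiling and repair enzymes. After 15 minutes at 37°C, measure the full-length supercoiled band against standards on 0.5% agarose.

6. Calculate F = supercoiled output/input, and dilute the unpurified reaction F-fold into fresh mix. Continue until the sum of log2(F) reaches 25. At 32-fold per round, that would take five rounds.

7. Confirm that F stayed steady and no smaller bands accumulated. Sequence the endpoint, since gels miss rare deletions and origin mutations. Then purify it and compare luciferase expression at equal full-length DNA concentrations under nonreplicating conditions.

Experience with this approach is slim, and your target is near its known limit. Any extension needs fresh checks and may require compartments.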